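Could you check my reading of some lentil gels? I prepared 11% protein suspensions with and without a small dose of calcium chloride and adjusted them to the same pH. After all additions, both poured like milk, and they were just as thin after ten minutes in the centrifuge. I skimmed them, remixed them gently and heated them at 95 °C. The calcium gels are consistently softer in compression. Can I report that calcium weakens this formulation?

Most people would compare mean hardness across independent batches, and that is right here. The comparison can mislead when calcium turns a suspension into a weak gel before cooking, trapping bubbles that heat merges into voids. Your suspensions stayed as thin as milk throughout centrifugation, so air could escape from both.

Compress cores of equal size at the same speed, strain and temperature. Average the cores within each batch, then give the treatment difference with its confidence interval. If that excludes zero, report weaker gels at this calcium dose and pH.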